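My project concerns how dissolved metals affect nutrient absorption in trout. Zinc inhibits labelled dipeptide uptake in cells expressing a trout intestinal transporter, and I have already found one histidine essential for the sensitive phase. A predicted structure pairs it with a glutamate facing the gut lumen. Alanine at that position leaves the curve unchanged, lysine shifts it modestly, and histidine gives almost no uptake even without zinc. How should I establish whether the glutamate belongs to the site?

Work from the alanine result, which makes this glutamate a weaker candidate than the prediction suggests. Counting the lysine shift as proof would be a mistake, because a positive charge can discourage zinc binding without replacing a ligand. Set the new histidine mutant aside, as it may never reach the surface.

Your priority is to look elsewhere. Inspect outward- and inward-facing models for other exposed residues near the essential histidine, allowing for misplaced loops, and substitute alanine at each. Seek a zinc-bound structure too, even from a related species.

For mutants with adequate surface levels and uptake, cover submicromolar to millimolar zinc. Run wild type in parallel, with your essential-histidine mutant defining background. Look for changes in both the IC50 and the size of the sensitive phase.

You can add cysteine at the glutamate, but a modest effect would leave the question open, since cysteine can form its own contact.

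For now, report the glutamate side chain as unnecessary for inhibition, with coordination uncertain. Sites sometimes withstand ligand loss, and evidence across labs is inconsistent, so verify this interpretation in your trout protein.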